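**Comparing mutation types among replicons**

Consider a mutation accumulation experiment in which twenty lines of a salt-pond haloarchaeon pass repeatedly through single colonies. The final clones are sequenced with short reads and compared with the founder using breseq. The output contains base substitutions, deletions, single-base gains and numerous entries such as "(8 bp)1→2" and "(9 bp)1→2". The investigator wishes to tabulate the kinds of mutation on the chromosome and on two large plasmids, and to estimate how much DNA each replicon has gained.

A hasty tally would contain too many small indels and too few transpositions, and would understate the DNA gained at affected sites roughly a hundredfold. Haloarchaea commonly harbour active insertion sequences (IS), which often duplicate a short target as they insert. Because short reads cannot bridge the element, the arrangement target–element–target may reach the table as nothing more than a doubled target.

The decisive step therefore precedes counting. Extract every short sequence that goes from one copy to two, and provisionally assign those of target-site length to the IS class, even when the length is divisible by three. In Halobacterium, about 8–11 bp is a useful guide. For an unfamiliar organism, look for lengths that recur at unrelated loci. Gains within homopolymers or established repeats usually arise by slippage.

Next, test the assignments against the raw reads, including mates and clipped ends. Flanks that lead into opposite ends of an element indicate insertion. Reads passing from unique sequence through both copies into unique sequence establish a tandem duplication.

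Then amplify key sites and representatives of each length from mutant and founder. Place primers in unique flanking DNA and allow extension over several kilobases. Insertions generally enlarge the product by 0.5–2 kb, sometimes by over 3 kb, while tandem duplications leave it almost unchanged. Sanger reads from both ends reveal the repeats and the element's identity and orientation, which duplication length cannot supply.

For each insertion, calculate:

mutant length = ancestral length + element length + one target length

Thus a 1,400 bp element with an 8 bp target adds 1,408 bp. Draw it between its repeats and describe any gene it enters as interrupted. Merge the duplication and related junction calls into one event, then total confirmed and inferred events separately for each replicon.

Classification by length has an unknown error rate, which makes these checks necessary. It also misses elements that duplicate no target.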